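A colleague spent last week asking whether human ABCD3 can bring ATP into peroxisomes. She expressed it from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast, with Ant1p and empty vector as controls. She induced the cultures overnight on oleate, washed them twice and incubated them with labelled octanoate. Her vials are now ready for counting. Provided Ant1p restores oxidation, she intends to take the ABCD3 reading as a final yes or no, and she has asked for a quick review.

A negative reading from these vials would not answer her question. Yeast turn oleate into oleoyl-CoA, a good ABCD3 substrate that seems to compete with ATP, so a working transporter can look like empty vector. Her washes do not remove this effect. Nor does the Ant1p control protect her, since Ant1p remains detectable under conditions that mask ABCD3.

She should regrow all three strains, first for at least 24 hours in selective 0.5% glucose and then overnight at 28°C on 2% ethanol, with no oleate or Tween 80. Her promoter works in that medium, and the cells will oxidize enough octanoate despite weaker induction. She can then repeat the assay unchanged and subtract the rate of the ethanol-grown vector strain.

The competition has not been demonstrated with purified protein, so she should also grow both ABCD3 and vector cells on ethanol plus oleate and see whether the difference between them narrows. Any rescue needs confirmation with a peroxisomal ATeam sensor, because octanoate activation requires CoA as well as ATP.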